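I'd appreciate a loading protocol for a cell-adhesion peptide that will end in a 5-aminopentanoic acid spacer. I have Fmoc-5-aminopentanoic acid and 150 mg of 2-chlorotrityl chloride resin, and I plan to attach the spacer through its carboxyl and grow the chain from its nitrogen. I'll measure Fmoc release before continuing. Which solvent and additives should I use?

Ordinary ester loading is right for this job. ω-Amino acids need special treatment when they are unprotected, poorly soluble and being joined through the amine to indole aldehyde resin. There, the imine is formed in acetic acid/methanol, and molecular sieves give considerably more loading than orthoformate. You are anchoring an Fmoc-protected compound by its carboxyl, so no imine has to form. Acetic acid and methanol would also compete for your resin's sites, and the mixture can cleave a trityl ester.

1. Let the resin bottle reach room temperature before opening it, because moisture hydrolyzes the reactive chloride. In a fume hood, swell your portion in dry dichloromethane for 30 minutes, then drain it.
2. Weigh out 1.2 equivalents of the Fmoc amino acid relative to the supplier's stated capacity. Dissolve it in about 2 mL of dry dichloromethane, adding a little dry DMF if needed.
3. Add four equivalents of diisopropylethylamine relative to the amino acid. Transfer the solution to the resin at once and agitate gently for two hours at room temperature.
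4. Drain, then cap unused sites with 17:2:1 dichloromethane/methanol/diisopropylethylamine, using two treatments of 15 minutes each.
5. Wash three times each with dichloromethane, DMF and dichloromethane again. Dry a sample under vacuum to constant weight.
6. Treat about 5 mg, accurately weighed, with 1.00 mL of 20% piperidine in DMF for 30 minutes. Dilute an aliquot a hundredfold with DMF and read it at 301 nm in a 1 cm quartz cell against a matching reagent blank.
7. Calculate loading in mmol/g by multiplying the absorbance by 100, then dividing by 7.8 and by the sample mass in milligrams. This uses an absorption coefficient of 7,800 L per mole per centimeter.

Base your coupling quantities on that value, deprotect the remaining resin, and carry on with normal Fmoc synthesis.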